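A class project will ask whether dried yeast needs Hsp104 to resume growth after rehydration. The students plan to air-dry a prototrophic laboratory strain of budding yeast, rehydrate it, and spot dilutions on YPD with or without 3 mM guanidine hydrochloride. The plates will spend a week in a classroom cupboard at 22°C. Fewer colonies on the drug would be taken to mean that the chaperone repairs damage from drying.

The detail that matters is the 22°C cupboard, where colonies must form in the presence of guanidine.

**1. Why would fewer colonies fail to show a role in repair?**

At about 22°C, 3 mM guanidine hydrochloride inhibits ordinary wild-type laboratory yeast on rich agar and can block colony formation outright. Cells that were never dried are affected, so the class could get its predicted result without any failure of repair.

**2. Does using a prototroph avoid the problem?**

No. The toxicity occurs in both prototrophic and auxotrophic laboratory strains, and poor uptake of required nutrients does not explain it. Temperature is what the class should change, because the same dose leaves growth nearly normal at 30°C.

**3. How should the project be run?**

Pour YPD with 0 and 3 mM drug from an aqueous stock. Spot serial dilutions of dried and undried wild type on both, and include an HSP104 deletion treated the same way to test the chaperone's role genetically. Incubate all the plates together at 30°C, and score each sample against its own drug-free count.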